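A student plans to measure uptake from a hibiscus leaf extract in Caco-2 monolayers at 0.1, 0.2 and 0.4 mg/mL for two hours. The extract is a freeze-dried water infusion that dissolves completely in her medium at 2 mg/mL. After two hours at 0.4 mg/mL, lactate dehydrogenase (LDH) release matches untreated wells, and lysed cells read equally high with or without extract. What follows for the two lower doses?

The usual approach lets a harmless top dose clear lower ones, which can fail when ethanolic extracts precipitate in medium. To see why, write leakage as L = f(D), where f rises with the dissolved concentration D. If precipitation makes D fall as more extract is added, L can peak below the top dose.

This infusion dissolves fully, so D equals the added dose. Hence L(0.1) ≤ L(0.2) ≤ L(0.4). Since L(0.4) is at baseline and the assay works with extract present, she can accept all three doses for two hours.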